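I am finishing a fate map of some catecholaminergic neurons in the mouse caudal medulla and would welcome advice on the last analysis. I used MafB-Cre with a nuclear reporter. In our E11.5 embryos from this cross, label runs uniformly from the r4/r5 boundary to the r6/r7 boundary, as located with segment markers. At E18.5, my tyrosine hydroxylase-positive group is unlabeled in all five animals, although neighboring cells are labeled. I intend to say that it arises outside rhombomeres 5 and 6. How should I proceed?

Go ahead with that interpretation. A negative fate map becomes unsafe when the driver leaves out part of the region being excluded. That happens with TgHoxa3-Cre, which is described as an r5/r6 line but stops short of caudal r6. You used MafB-Cre, and your own embryos show continuous recombination through both segments with the same reporter. There is no unlabeled stretch of r6 from which these neurons could have come, so you need no additional crosses for this claim.

Finish with the ordinary quantification. Sample sections along the full length of the group, and divide the number of tyrosine hydroxylase-positive neurons with labeled nuclei by the total number of tyrosine hydroxylase-positive neurons scored. Give the counts and fraction for each mouse, treating the animal as the replicate.

In the figure, include the E11.5 domain and an E18.5 field showing labeled neighbors, which demonstrates that reporter detection worked. Then state that the findings support an origin outside r5/r6, without specifying which other region supplies the cells.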